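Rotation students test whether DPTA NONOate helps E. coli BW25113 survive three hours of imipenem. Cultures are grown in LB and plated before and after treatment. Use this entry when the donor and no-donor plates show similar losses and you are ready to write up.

Students usually record "no protection," but LB can mask it, apparently by sustaining the proton motive force that killing requires.

1. Repeat the unchanged dose with exponential cells grown and treated in minimal salts plus 0.4% glucose, alongside LB, because protection can be far stronger there.
2. Include nonlethal CCCP, around 50 µM, with and without imipenem, to confirm that protection is detectable.
3. Read DiSC3(5) fluorescence after 15 minutes of NO against untreated and depolarized references, because dose alone cannot establish depolarization.
4. State your conclusion separately for each medium, since they may disagree.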